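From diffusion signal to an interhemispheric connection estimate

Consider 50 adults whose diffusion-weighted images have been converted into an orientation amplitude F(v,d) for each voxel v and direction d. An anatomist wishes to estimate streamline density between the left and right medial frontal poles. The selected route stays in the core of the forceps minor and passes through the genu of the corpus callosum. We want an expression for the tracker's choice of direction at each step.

Aligned axons shape the diffusion signal, so larger fiber populations generally yield larger amplitudes. A simple tracker therefore chooses among permitted directions with probability p(d) = F(v,d)/ΣF(v,d′), summing over those directions.

It follows that a weak population can lose to a strong one, as lateral cingulate–insula fibers do when crossing anterior–posterior bundles. Substituting F/SD, where SD is each voxel and direction's across-subject standard deviation, can then favor weak, consistent orientations.

Our route follows the forceps minor, which itself supplies the dominant amplitude. Thus p already favors the correct direction, and we track with F unchanged.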